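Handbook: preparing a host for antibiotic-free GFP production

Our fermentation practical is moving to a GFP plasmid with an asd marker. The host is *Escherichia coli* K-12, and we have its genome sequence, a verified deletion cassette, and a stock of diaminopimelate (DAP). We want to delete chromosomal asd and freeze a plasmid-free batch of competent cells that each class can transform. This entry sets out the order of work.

A complementing gene has to go in before the deletion when supplied DAP cannot support the mutant, as appears to be true of *Vibrio natriegens*. Our host is *E. coli* K-12, in which DAP rescue is well established, so delete first and transform afterwards.

1. Introduce the cassette, then recover and plate the cells in LB medium with 50 µg/mL DAP, selecting for the cassette on the plates. The mutants use this DAP to build their walls, and LB supplies the amino acids they need.
2. Check the locus by PCR from outside the homology arms and by sequencing, because selection alone does not prove correct replacement.
3. Streak candidates with and without DAP. A true mutant grows only with it, which confirms that the later selection will work.
4. Remove the temporary marker and editing plasmid, then prepare and freeze competent cells. Include DAP in every growth step, since growing mutants lyse without it.
5. Transform with the GFP plasmid and plate without DAP. Only cells that gain plasmid-borne asd should form colonies, so antibiotics are unnecessary.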